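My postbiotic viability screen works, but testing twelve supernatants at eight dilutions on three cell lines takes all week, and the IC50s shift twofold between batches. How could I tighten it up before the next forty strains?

I'd split it into two stages: screen all forty strains at three dilutions on your most informative line, then run full curves on all three lines for the best eight or so. Twofold IC50 shifts are common with crude supernatants, and I'd tackle the causes in this order:

1. The supernatants probably differ between batches. Fix the inoculum, medium lot and harvest phase, record final OD and pH, and freeze filtered, single-use aliquots at −80 °C.
2. Acid and broth may account for much of the toxicity. Neutralise to pH 7.4 and titrate uninoculated broth on each line first, since tolerance varies widely and MRS may need to go below 1% v/v on a sensitive line. Screen where broth leaves about 90% viability and normalise to matching broth dilutions, as badly damaged controls give unreliable ratios. Compare lines at doses all three tolerate. Add a lactate-matched control for lactic acid bacteria.
3. The cells may be drifting. Keep within ten passages, fix the seeding density so controls finish subconfluent, and fill edge wells with PBS.

To separate these first, test two batches of one strain alongside plain broth, with and without neutralisation, on two days. Differences within a plate implicate the supernatant (acidity, if neutralising removes them), while differences between days implicate the cells or handling. If the supernatant and broth curves overlap, your IC50 is probably measuring the broth.

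Then put a pooled reference supernatant on every plate, and dose by multichannel from a deep-well dilution block. If drift persists, rank strains relative to that reference, confirming hits with three independent cultures.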